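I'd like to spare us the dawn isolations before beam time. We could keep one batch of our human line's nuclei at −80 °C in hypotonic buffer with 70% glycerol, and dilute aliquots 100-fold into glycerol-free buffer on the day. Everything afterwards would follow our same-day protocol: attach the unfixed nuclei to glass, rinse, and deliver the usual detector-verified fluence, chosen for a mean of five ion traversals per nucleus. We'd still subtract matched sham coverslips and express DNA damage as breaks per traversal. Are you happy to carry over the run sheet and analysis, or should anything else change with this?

A 100-fold dilution leaves 0.7% glycerol, roughly 0.1 M, which would scavenge hydroxyl radicals appreciably if it remained during irradiation. Your nuclei are then attached and rinsed, however, and glycerol leaves them readily, so that concentration should not reach the beam. Storage might add background breaks, but shams from the same stored batch account for those, provided the assay is not near saturation.

The traversal number is less secure. The detector verifies ions per unit area, whereas mean traversals equal that fluence multiplied by the projected area of a nucleus on the glass. Your usual fluence gives five only for nuclei of the usual size. Unfixed nuclei shrink and swell with their surroundings, and after concentrated glycerol, cold storage and abrupt dilution they may not recover the same dimensions or spread in the same way. A diameter just 20% smaller would give about 3.2 traversals, so dividing by five would understate breaks per traversal by 36%. Neither the detector nor sham subtraction would reveal this.

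A lasting size change is a risk, not a certainty, and it can be settled without beam time. If one occurs, simply raising the fluence would not restore equivalence, because it would also raise the dose. The same DNA packed into a smaller footprint puts more DNA along each track, so even a correctly calculated yield per traversal could differ from your earlier values.

Before switching, take one stored aliquot through dilution, attachment and rinsing, and compare its projected nuclear areas with those of a fresh preparation, unfixed and at the usual irradiation time. If they agree, carry over the run sheet and analysis. If they differ, keep the fluence, calculate traversals from the measured area, and report the stored nuclei as a separate series from the fresh ones.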